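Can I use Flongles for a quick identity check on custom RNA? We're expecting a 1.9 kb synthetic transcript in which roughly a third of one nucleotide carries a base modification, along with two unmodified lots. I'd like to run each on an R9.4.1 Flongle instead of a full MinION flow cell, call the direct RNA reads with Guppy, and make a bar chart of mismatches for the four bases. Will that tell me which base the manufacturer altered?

Best answer: That chart could have you reporting modified U when the manufacturer altered C. Biotinylated cytidine drives up pooled errors mainly at U, the same place pseudouridine does. The chart could also look normal despite plenty of m1A or m6A. This is known for synthetic RNA with R9.4.1 and Guppy, so expect it on a Flongle with that pore too.

Keep the positions separate. At each, divide mismatches by matches plus mismatches, and normalize to the same position in your unmodified lots. Taking the difference is a fair starting point, though it hasn't been shown to be best. Order the results, then compare base composition in the first 100 and last 100. Your candidate is the base concentrated at the high end.

This won't distinguish one cytidine modification from another, and you shouldn't trust it for 2′-O-methylation. Its success also rests on one heavily modified template, so try both analyses on a biotinylated cytidine standard in your setup, and rank one plain lot against the other. Choose mass spectrometry if ranking misses C or the plain lots show similar enrichment. Otherwise, go with ranking on your Flongles.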